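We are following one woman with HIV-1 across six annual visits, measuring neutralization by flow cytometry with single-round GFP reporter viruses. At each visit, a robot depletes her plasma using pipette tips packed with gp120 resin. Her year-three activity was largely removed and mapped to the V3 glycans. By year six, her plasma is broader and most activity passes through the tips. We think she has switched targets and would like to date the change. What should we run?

Run single and double N332-supersite glycan knockouts on every visit, especially the late ones, before concluding that the target changed. Her antibodies could still depend on that site while binding your resin poorly. Trimer preference and different glycosylation of recombinant gp120 are both possible explanations, and neither is settled. Among broad N332 responses, resistance to depletion may be as common as one in two, though some groups see little of it.

First, choose strains that her plasma neutralizes, spanning subtypes where possible, and keep them fixed over time. Fit ID50 values from the percentage of GFP-positive cells, and express each knockout effect as parental titer over mutant titer. You want losses in four strains or more. Pay particular attention to the double mutants, because antibodies able to use a nearby glycan can appear independent of N332 in a single knockout.

Second, assay changes at apex positions 160, 166, 169 and 171 on the same days. Bring in interface mutants for any unexplained activity. A kifunensine effect would show only that glycans matter somewhere.

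Third, standardize the tips at three or four cycles, with separate resins for several sensitive strains. Call depletion when mock-treated ID50 exceeds treated ID50 by more than twofold on your cross-clade viruses. Failure to deplete counts tentatively against the CD4-binding site alone, even if the effluent is ELISA-negative.

Fourth, follow up any suspected membrane-proximal gp41 activity with peptide competition against HIV-1. A CD4-binding-site claim likewise needs functional evidence, such as a resurfaced core inhibiting neutralization.

Finally, chart median fold loss and the proportion of strains affected for each site by year, with depletion overlaid. This tests whether the tips track specificity in your donor. Persistent knockout effects mean continued N332 dependence, whereas a switch requires those effects to fade as another site's grow. Some visits may be mixed or unmappable, and only monoclonals from her cells can separate true epitopes from conformational effects.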